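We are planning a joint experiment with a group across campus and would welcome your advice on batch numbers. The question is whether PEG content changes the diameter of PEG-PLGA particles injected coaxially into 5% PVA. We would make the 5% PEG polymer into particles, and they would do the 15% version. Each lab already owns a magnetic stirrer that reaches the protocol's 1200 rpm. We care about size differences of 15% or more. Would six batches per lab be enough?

How you allocate those twelve batches matters more than their number. Have each lab make three batches of each polymer. Under your current split, PEG content is tied to the stirrer, and different models at one nominal speed can produce diameters that differ by roughly a third. That is twice the effect you care about, and extra batches would only estimate the mixture more precisely.

Use matching vessels, bars and needles, randomize the order in each lab, and size at least 200 particles per batch on one microscope. Treating each batch as one observation, fit log(mean diameter) = polymer + stirrer + interaction. The stirrer term will also absorb other differences between your labs. Look for the PEG effect at each site, report it by site if its magnitude varies, and add batches evenly if the intervals are too wide.

Keep this design even if speed scaling suggests that your stirrers could not differ enough to matter, because rpm alone does not describe agitation. Evidence on particular models is limited, and this layout measures your own offset.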